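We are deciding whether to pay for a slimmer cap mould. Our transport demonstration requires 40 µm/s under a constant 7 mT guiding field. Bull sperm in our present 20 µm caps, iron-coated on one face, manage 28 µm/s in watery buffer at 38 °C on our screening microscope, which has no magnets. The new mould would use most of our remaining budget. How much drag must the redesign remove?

Capped sperm can travel farther per beat in a static field, probably because limiting head yaw reshapes the tail's stroke. Your screening speed therefore probably understates guided performance, and you may need no redesign. Multiplying 28 by 1.6 gives about 45 µm/s.

Support for that factor is limited, so test before spending. Follow individual swimmers with 7 mT off, on and off again, expecting a reversible speed gain at steady beat frequency. Check that empty caps stay still. If progress along the guiding direction exceeds 40 µm/s, keep your mould.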